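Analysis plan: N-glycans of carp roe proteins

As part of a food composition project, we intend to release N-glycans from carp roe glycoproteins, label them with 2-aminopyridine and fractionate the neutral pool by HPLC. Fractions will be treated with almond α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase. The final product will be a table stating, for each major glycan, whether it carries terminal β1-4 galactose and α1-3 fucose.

Before any negative enters the table, we will test whether both enzymes can cleave an authentic glycan whose fucosylated antenna is capped with Galβ1-4Gal. Free glycans from zebrafish eggs that are assigned this cap can remain undigested by both, so an unmoved peak may still contain the residues in question. There are no numbers behind that observation, and it may or may not apply to carp or to glycans released from protein. The following steps will check it in our material.

1. We will determine every fraction's composition by LC-MS. We will subtract the three core hexoses and one galactose per antenna, and flag fractions with hexoses remaining. A flag marks only a possibility, because additional mannose would have the same mass.
2. We will digest the capped standard overnight at 37 °C with each enzyme at our usual dose and, as an experiment, at tenfold that dose. Sequential digests will begin with fucosidase. If we cannot source the standard, a flagged fraction will stand in, but its failure to shift will not be taken to show that anything is missing.
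3. We will run Galβ1-4GlcNAc and Lewis x controls in parallel. These will detect inactive enzyme, although they cannot vouch for cleavage of a cap.
4. We will measure any shifted product by MS, allowing 162 Da per hexose and 146 Da per fucose. Losses that an uncapped antenna could explain will not count as validation. Only conditions that cut the capped antenna will be adopted for flagged fractions.
5. We will submit structures that still survive to MS/MS against standards, methylation analysis or NMR.

Uncapped antennae will be read in the ordinary way. For flagged fractions, we will write "absent" only on the strength of a cap-validated digest or independent structural evidence, and will enter all other negatives as "resistant, unresolved".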